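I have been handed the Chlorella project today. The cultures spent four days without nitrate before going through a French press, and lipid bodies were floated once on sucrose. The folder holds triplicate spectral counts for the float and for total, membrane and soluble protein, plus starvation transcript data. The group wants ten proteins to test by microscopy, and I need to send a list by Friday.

These counts come from smashed cells, so my float probably carries debris, and the controls may carry stripped coat or leftover droplets. A true coat protein could therefore be abundant yet unenriched against all three. An enrichment filter would lose it, and the major coat protein's ratio can neither calibrate my cutoff nor show that the isolation failed. I will instead confirm that it is plentiful and that stained droplets look intact.

I will keep proteins with at least two peptides that appear in every float. For each, I will divide counts by length, divide by the sample's summed quotients, and average the replicates. The top tenth qualify outright. Exclusive detection, over tenfold enrichment against any control, over fivefold induction or lipid-related homology also earns admission.

With obvious contaminants removed, abundance decides most slots. Enrichment against all controls breaks near ties, though I want a few abundant, unenriched proteins too. Induction won't lift scarce candidates, and I won't demand hydrophobic anchors. This ranking has thin support, so I will check each fusion against Nile red, expecting a minority to colocalize.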